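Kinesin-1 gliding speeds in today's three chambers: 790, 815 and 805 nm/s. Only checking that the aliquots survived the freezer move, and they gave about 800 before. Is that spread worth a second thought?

No, that spread is normal. Your chambers average 803 nm/s and are all within 2% of that, a difference that a fraction of a degree in temperature could explain. The aliquots have come through the move fine, so carry on using them.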